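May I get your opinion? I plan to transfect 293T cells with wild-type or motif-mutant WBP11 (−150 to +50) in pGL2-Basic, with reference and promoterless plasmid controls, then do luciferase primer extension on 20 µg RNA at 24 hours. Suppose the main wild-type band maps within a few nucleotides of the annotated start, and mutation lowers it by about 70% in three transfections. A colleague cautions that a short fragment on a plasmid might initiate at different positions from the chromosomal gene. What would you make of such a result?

Let's draw out what your colleague's concern predicts. A 200 bp fragment lacks distant elements and normal chromatin, and plasmids can initiate at cryptic sites. For that to undermine our comparison, the band we quantify would have to come from a substantially different position, in the vector or elsewhere in the insert.

Primer extension gives us that position, and our main band lies within a few nucleotides of the annotated start. That is within ordinary start-site variation and mapping precision, and cryptic initiation is unlikely to land there by chance. The luciferase primer excludes endogenous WBP11 RNA, while the promoterless lane identifies vector-derived products.

Could the mutant simply have transfected less well? We would need roughly threefold poorer delivery each time, and the co-transfected reference would expose that.

So we can conclude that the fragment initiates essentially where expected and that the motif is needed for full output from that site, with the mutant giving about 30% of the normalised wild-type RNA. Reduced promoter activity is the likeliest reading. How much the chromosomal gene depends on the motif is a separate question, but misplaced initiation gives us no reason to discount this result.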